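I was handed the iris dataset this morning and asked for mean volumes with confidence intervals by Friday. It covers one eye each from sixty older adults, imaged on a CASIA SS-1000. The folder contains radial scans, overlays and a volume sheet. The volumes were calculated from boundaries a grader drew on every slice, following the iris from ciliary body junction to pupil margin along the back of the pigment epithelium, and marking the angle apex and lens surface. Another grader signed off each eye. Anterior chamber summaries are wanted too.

Do these iris values need raising? That question arises when volumes come from the scanner's automatic outlines. The software tends to lose the root beneath the pigment and confuse the pupil edge with the lens, leaving the iris around 3-3.5 µL short while barely inflating the chamber.

These volumes, though, came from hand-drawn boundaries that already reach the root and pupil margin, and a second person has checked them. The tissue that software would drop has been counted. Adding an offset would count it twice, and I have no reason to redo the tracing.

I will use the sheet as supplied. After the ordinary checks for units, duplicates and missing entries, I will plot both distributions and calculate each mean and standard deviation. With one eye per person, the observations are independent, so the 95% interval is the mean ± t × s/√n, where t is about 2.00 for sixty eyes. My methods paragraph will describe the grading and mention that placing the iris root always involves some judgement.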